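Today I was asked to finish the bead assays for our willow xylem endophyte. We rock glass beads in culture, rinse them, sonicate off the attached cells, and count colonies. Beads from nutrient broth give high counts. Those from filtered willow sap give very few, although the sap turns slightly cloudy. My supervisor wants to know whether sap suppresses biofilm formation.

I cannot blame sap yet. The cells grow, but glass offers nothing resembling their cellulose-rich vessel walls, and longer rocking will not supply that. I will soak beads overnight at 37°C in carboxymethyl cellulose–dopamine (20 mg/mL, plus 20 µL of 1 M NaOH per mL), then rinse three times. Coated and plain beads will go into both liquids, alongside uninoculated controls. This is unproven on beads, so I will check cell release microscopically. If coating restores counts in sap, our glass was hiding the strain's capacity.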